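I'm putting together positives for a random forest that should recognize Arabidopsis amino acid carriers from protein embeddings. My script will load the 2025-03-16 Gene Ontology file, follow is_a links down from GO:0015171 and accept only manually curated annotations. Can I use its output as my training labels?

That particular file wrongly lists glutamate-gated ion channels under amino acid transport, so your positives will include AtGLR3.3, which conducts inorganic ions. Curated evidence is no protection against a bad link between terms. Cut GO:0004970 and all its descendants from your term list, and only then match direct annotations, retaining proteins with other valid support. Sort the result by family and domain and examine any surprises. Whether other branches have similar faults is unsettled. Expect little change in accuracy, and make the cut anyway to get the labels right.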